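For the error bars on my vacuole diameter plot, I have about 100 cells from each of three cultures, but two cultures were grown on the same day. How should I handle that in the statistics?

Treat the culture as your replicate, so n = 3, provided the two same-day cultures were started from separate colonies and grown separately. Calculate the mean diameter for each culture, then plot the mean of those three values with their standard deviation. Using all 300 cells as independent observations would make a standard error or p value misleadingly small.

Sharing a day does not disqualify two cultures, but shared medium, handling and microscope settings can make them more alike, so the bars may understate day-to-day variation. With only two days, you cannot estimate that effect usefully, and a mixed model will not rescue it. Make it visible instead by showing individual cells as faint dots and culture means as large symbols, with a different shape for each day. The legend could read, "Bars show mean ± SD of three cultures grown on two days, with about 100 cells measured per culture."

If the pair was split from one starter culture, I would treat them as technical replicates and average them. That leaves n = 2, so show the two values without error bars. The same conservative treatment makes sense if you already know that your measurements shift substantially between days. In either case, another culture on a new day will help far more than measuring additional cells.

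For comparisons between strains or treatments, run the test on the culture means. Use a paired t test if each culture had its own matched control processed alongside it, or Welch's t test if they were unmatched. If every condition was present on both days, you can instead include day as a blocking factor in an ANOVA.

Vacuole diameters are often skewed, so culture medians are a reasonable alternative if used throughout. Where cells have several vacuoles, use one consistent value per cell, such as the largest diameter, so that fragmented cells do not count extra. Harvest any new culture at the same OD, since vacuole size changes with growth phase.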